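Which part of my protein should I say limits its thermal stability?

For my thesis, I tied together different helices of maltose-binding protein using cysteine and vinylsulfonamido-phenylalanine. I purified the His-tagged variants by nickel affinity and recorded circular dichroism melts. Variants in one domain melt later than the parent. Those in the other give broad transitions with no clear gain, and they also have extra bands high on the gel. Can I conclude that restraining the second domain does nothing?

You first need to know that you melted stapled monomer. The upper bands suggest linked chains, which this electrophile can produce in His-tagged, nickel-purified protein even at suitable sites. Your domain comparison may partly reflect the preparation.

Remake both sets with TAA before the tag. Maltose-binding protein is acidic, so purify by anion exchange above its isoelectric point, rejecting truncated material. Incubate overnight around pH 8.5, return to neutral buffer, and remove leftover dimer by size exclusion.

Next, add iodoacetamide to a denatured aliquot and measure its mass. Your staple is mass-neutral, but an open cysteine picks up 57 Da. Vinylsulfonamide can stall around halfway at a good site, so substitute chloroacetamido-phenylalanine if closure is incomplete.

Now repeat the melts and check maltose binding. If a verified staple still adds nothing, you can report that for that particular link.

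Support for the tag effect is narrow, coming only from myoglobin. Put your old and new preparations on one gel, before size exclusion, to see whether your protein shares it.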